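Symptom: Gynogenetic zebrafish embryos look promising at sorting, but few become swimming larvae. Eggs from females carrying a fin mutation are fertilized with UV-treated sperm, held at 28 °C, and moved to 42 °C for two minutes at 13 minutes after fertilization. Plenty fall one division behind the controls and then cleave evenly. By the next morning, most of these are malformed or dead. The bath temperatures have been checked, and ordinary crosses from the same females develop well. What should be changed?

Likely cause: At 13 minutes, the pronuclei are still converging and embryos tolerate heat poorly. A clean stall suggests that the genome doubled, but does not show that the embryo escaped damage.

Remedy: Start the same shock at 18 minutes. Tolerance is highest in the roughly two-minute gap between pronuclear fusion and first prophase. Switching to the other customary time, 22 minutes, would skip over it.

Because the gap can shift slightly, locate it in your own facility:

1. Fix unshocked, synchronized embryos every two minutes from 10 to 30 minutes. Stain DNA, α-tubulin and γ-tubulin to see when fusion ends.
2. Shock siblings at two-minute intervals around that point, including the customary times, over several clutches. Use a mesh-bottomed tube for sharp transfers.
3. Keep clean one-cell and two-cell stalls alike.
4. Score morphology at one day and swim bladders at five to seven days. Compare healthy larvae per embryo treated.

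Expect substantial losses even with good timing. Evidence for the swim bladder benefit is thin, so let your counts decide whether yield per egg improves.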